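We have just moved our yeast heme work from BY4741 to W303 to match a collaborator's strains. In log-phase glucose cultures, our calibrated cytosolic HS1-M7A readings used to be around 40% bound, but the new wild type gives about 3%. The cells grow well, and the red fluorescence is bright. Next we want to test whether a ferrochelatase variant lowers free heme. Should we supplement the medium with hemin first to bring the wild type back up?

Resting sensor occupancy in yeast depends strongly on HAP1. Your old 40% reflected the defective allele in BY4741. W303 has functional Hap1 and holds much less free heme, although Hap1-proficient cells contain more heme overall. Your 3% is therefore expected, and adding hemin would perturb the pool you want to study. It does mean that M7A cannot show much of a decrease.

Confirm that the variant and its parent both have intact HAP1, then introduce HS1, which should be roughly 70% bound. In each strain, measure the eGFP/mKATE2 ratio R after heme depletion (R_empty) and after permeabilization with saturating hemin (R_full). Calculate occupancy as (R − R_empty)/(R_full − R_empty).

The 70% figure is only lightly supported, and HS1's suitability is inferred from it, so read both sensors in untreated wild type first. If HS1 is well loaded and its downward range clearly exceeds your replicate variation, use it to test the variant. Measure total heme separately, and keep M7A for experiments in which you expect a large rise.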